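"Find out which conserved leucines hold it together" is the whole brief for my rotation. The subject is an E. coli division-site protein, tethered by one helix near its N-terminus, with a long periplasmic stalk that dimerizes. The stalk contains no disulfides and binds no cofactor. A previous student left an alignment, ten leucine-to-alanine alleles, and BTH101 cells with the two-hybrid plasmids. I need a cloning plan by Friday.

My instinct is to keep the stalk in its home compartment. Yet a tethered fusion can report strong binding even after an important leucine is gone, and I would wrongly call that residue unimportant.

Friday's plan will therefore put the stalk in the cytoplasm on purpose. T18 or T25 will replace the tail and tether, followed by every periplasmic residue, with no secretion signal added. Both partners will carry the same alanine change. Tethered versions will serve as comparisons, and their staying blue cannot clear a mutant.

I will plate on X-gal at 40 µg/mL plus IPTG at 100 µM and look the next morning, after growth at 30°C. Mutants are interpretable only if the neighboring wild-type stalk is deep blue and vector controls are blank. White spots count once a blot excludes breakdown.

I cannot assume this transfers to every protein, since it has barely been tested. Bismaleimidoethane crosslinking of full-length, single-cysteine versions will check some hits and some non-hits, and will become the main assay if the free wild-type stalk shows no interaction.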